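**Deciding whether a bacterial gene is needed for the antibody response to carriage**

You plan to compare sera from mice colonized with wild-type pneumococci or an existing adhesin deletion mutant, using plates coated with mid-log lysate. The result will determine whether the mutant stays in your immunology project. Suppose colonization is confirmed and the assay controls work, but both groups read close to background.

**What to suspect:** The coating may be understating both responses. Mouse carriage sera generally give little signal on mid-log broth lysate and more on biofilm lysate. Rechecking total protein won't help, as it says nothing about each antigen's abundance.

**What to do:**

1. Check the wild-type coating strain with crystal violet. Only good biofilm formers provide the gain, so add TIGR4 if biofilm is sparse. This requirement concerns the strain on the plate, whichever strain the mice carried.
2. Prepare wild-type lysates from a washed 24-hour biofilm and from broth at an optical density of 0.3–0.5, using one detergent procedure.
3. Coat them in separate wells at 2 µg/mL overnight at 4°C.
4. Retest stored sera at 1:1,000. Put both groups on the same wild-type coatings, so that serum differences aren't confused with coating differences.

**How to decide:** There is only slight evidence that broth lysate conceals group differences, and the retest may confirm your null result. Keep the mutant until the retest is done, then settle its place using both readouts.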